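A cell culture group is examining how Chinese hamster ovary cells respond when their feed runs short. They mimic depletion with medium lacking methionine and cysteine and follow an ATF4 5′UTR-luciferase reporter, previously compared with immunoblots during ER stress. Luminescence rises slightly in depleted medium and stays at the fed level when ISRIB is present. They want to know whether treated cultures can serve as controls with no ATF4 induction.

Question 1. Do the readings establish that ATF4 stayed at baseline?

They do not. Under this starvation, ISRIB can fully suppress the reporter while only partly reducing endogenous ATF4. A slight induction leaves little range for seeing a remaining response, and agreement during ER stress does not validate the reporter for starvation.

Question 2. What should the group measure and calculate?

They should obtain immunoblots and luminescence at one shared time from fed, depleted and tunicamycin-treated cultures, each with and without ISRIB. Tunicamycin provides the reference for a complete block. After checking that induction stands clear of replicate variation, they should report (stressed − stressed with ISRIB)/(stressed − fed) for each assay. The immunoblot determines whether the cultures qualify as controls.

Question 3. What would a band between the fed and depleted levels mean?

It would mean that inhibition is partial and the cultures do not qualify. A blocked tunicamycin response would still show that the drug works. Evidence for this mismatch is limited to one human cell line, so only their own comparison can establish its presence and size in hamster cells.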